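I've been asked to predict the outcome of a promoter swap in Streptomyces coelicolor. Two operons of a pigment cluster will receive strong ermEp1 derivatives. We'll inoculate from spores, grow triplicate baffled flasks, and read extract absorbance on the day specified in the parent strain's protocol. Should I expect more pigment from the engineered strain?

I notice that we're changing the organism while keeping its old deadline. A borrowed setting understates anything whose optimum has moved. I remember that a buffer suited to coating basic proteins in silica can fail with acidic ones, which may coat well in another. Our sampling day could be that buffer, making a useful strain look mediocre.

For pamamycins in S. albus, these promoters can delay onset from about 12 h to 24 h and add days of production, probably through late transcription. Here that's only a suspicion, so I won't promise a gain on the usual day. I'll sample both strains every 12 h for at least 96 h, continuing until pigment levels off. I'll also measure timing and strength with reporters, and check balance by swapping each promoter singly.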